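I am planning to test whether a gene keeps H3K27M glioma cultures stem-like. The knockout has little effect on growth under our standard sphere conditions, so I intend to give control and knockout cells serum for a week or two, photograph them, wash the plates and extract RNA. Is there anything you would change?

Extend the exposure to at least four to five weeks, and make re-emerging floating spheres your main readout. Early on, both genotypes attach and many cells die, whereas later only controls may regrow spheres. Seed one million serum-naive cells per T25, retain floating cells during feeds, and count ten random fields per flask. At harvest, collect spheres before washing and analyze the adherent cells separately, since adherent controls can silence the gene and look like knockouts. Pilot the controls first, because supporting evidence is limited and some lines never regrow spheres.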